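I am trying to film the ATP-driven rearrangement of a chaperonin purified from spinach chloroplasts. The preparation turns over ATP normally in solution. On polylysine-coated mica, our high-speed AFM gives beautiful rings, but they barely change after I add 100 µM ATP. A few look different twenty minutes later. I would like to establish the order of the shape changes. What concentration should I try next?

Change the support before increasing the ATP. Your enzyme works in solution, and the coating that gives such beautiful rings may be pinning their subunits or soaking up nucleotide. A higher dose could leave you timing a hindered protein.

Try bare mica, freshly cleaved and pretreated for 30 minutes at room temperature with 1 M KCl plus 10 mM Tris-HCl, pH 8.0. Rinse into your activity buffer, keeping the magnesium and potassium the enzyme needs. Allow about 30 minutes for adsorption, then rinse lightly. Begin filming at two frames per second and photolyze 200 µM caged ATP, calibrating how much is released.

Let the rings wander. You can regain detail by finding them in every frame, aligning them, and averaging roughly ten from the same moment, without enforcing ring symmetry. Check single rings, a flash without caged ATP, and recovery after washout.

This advice is extrapolated from the channel P2X4, so test both supports with the same buffer and trigger. Keep the loosest attachment that still lets you image your rings.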